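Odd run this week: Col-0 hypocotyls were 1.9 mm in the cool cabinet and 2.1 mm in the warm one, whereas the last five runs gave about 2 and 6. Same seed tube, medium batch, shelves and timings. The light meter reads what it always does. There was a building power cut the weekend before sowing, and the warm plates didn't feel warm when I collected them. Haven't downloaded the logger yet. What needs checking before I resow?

The warm cabinet almost certainly wasn't warm, most likely because the power cut reset its programme or left the heating off. Your cool seedlings are normal and the warm ones match them, so there's no reason to suspect the seeds or medium.

Download the logger before changing anything, and look from before the cut through to harvest. A steady trace near the cool temperature or a factory default suggests a lost setpoint, which just needs re-entering. A trace that follows the room suggests temperature control never restarted or the heater has tripped. Warmth for only part of each day points to a scrambled programme or clock. If the logger died too, put an independent thermometer on the shelf and you'll have a good indication within an hour.

At the controller, note any alarms, then check the day and night setpoints and that the programme is actually running. Check the clock and photoperiod on both cabinets, since a normal light reading won't reveal shifted timing. If the settings are right but it won't heat, check that the fan runs and look in the manual for the over-temperature cutout reset. If that trips again or the cabinet stays cold, call the engineer and borrow another with matched lighting. Only if the logger shows proper warmth throughout would I look elsewhere, starting with whether it sat beside the plates and whether the warm set really got transferred.

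You can sow and stratify now, so the check needn't cost you any time. Just require 24 hours of correct readings at plate level, covering lights on and off, before the plates go in. Col-0 returning to about 6 mm will confirm the fix.

Record this run as a failed temperature treatment once the trace confirms it, and warn anyone else who used that cabinet. It's also worth seeing whether the controller has an option to resume automatically after power loss.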